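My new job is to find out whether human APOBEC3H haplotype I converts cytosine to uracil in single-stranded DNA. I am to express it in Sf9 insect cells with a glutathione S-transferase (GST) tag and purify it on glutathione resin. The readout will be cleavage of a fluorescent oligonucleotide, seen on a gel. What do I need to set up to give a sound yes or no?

Most people would elute the protein and assay the best fraction. That would give me a false no, because this Sf9-made fusion is active while attached to glutathione beads and has no detectable activity once eluted. So the washed beads themselves must go into my reaction. They lose activity during storage at 4°C, which means I should have everything ready before I purify.

1. I will prepare the fusion alongside its inactive E56A mutant, whose beads will reveal any contaminating activity.
2. I will wash both and make 50% slurries in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.
3. I will add fluorescent single-stranded DNA to 100 nM and incubate for two hours. It needs a single cytosine, preceded by thymine. My starting conditions will be 18 µL of slurry and 2 µL of 1 µM DNA at 37°C.
4. I will treat with uracil DNA glycosylase to remove uracil, then with mild alkali to break the strand there. A uracil-containing oligonucleotide will show whether this detection works.
5. I will run a denaturing gel and look for a shorter band that the E56A lane lacks.

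That band would show that the enzyme edits DNA, although it leaves open how much of its native activity the fusion keeps.

If anyone wants to use the eluate, I will split a fresh batch and elute half. I will match enzyme amounts on a stained gel, first improving recovery if little comes off, and assay both halves together in the buffer above. An active eluate can be used under those conditions. If only the beads work, I stay with beads, and if neither works, I examine the buffer, preparation and detection before judging the enzyme.

Should we need soluble protein, I can make the Strep-Flag-tagged version in human 293T cells, which remains active after elution. For this job, I will book purification and the bead assay for the same day.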